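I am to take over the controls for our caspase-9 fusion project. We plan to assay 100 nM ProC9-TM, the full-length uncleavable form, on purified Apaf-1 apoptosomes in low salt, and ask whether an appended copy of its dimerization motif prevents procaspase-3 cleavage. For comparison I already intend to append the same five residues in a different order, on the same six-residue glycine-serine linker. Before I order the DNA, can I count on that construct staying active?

I have good grounds to expect it. Under these very conditions, a scrambled tail leaves procaspase-3 cleavage at the unfused level, while the native tail stops it. That contrast is what will let me attribute the inhibition to the tail's sequence.

The alternative would let me down. Although F404D wrecks the enzyme's own dimer interface, a tail bearing that change still switches ProC9-TM off on the apoptosome. I have no reason to go back to it.

What I can't promise is that every possible order of five residues is inert, so my particular scramble has to earn its place. That takes only three reactions: unfused, native tail and scrambled tail, each at 100 nM, run together with one batch of apoptosomes and one buffer. I need the native fusion to inhibit and the scrambled fusion to keep pace with the unfused enzyme. If we later change the protein form, activator or buffer, I'll repeat the comparison.

I'm ordering the scramble, and all three proteins will go into the first assay.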